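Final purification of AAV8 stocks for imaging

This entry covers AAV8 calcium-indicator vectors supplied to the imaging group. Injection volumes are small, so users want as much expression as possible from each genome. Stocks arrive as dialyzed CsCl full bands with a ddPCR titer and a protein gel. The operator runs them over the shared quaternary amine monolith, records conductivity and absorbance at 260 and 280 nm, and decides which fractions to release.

1. Put 10 mM MgCl₂ in both running buffers. It separates full capsids that expose the VP1-unique region (VP1u) from ordinary ones. CsCl leaves the two together, and without magnesium their peaks overlap too much for tail trimming to work. Do not substitute 2 mM from an AAV9 recipe, as it has not been validated for AAV8.

2. Complete buffer A with 20 mM Tris-HCl (pH 9.0), 1% sucrose, and 0.001% poloxamer 188. Give B the same composition plus 1 M NaCl, so magnesium stays constant during elution.

3. Dilute the stock in magnesium-free A, because binding needs low conductivity. Equilibrate with complete A, load, and wash with complete A.

4. Increase NaCl linearly to about 250 mM, then strip. Collect small fractions so that residual empties, the main full peak, and the late peak, in that order, stay apart.

5. If you see only one full peak, or have changed columns, try small injections at 2, 5, and 10 mM MgCl₂. An apparently clean trace may simply be unresolved.

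6. Pool the main peak, stopping at the valley before the late one. A260/A280 cannot set this boundary alone, because late material can include both full and empty capsids.

7. Neutralize immediately. Normal capsids left alkaline for days also become more strongly retained.

8. Reinject a sample of each fraction. A distinct population should return at its original conductivity.

9. Test undenatured fractions with a VP1u antibody, alongside a positive control heated for 15 minutes at 60°C. Exposure is the main distinguishing feature, and deamidation is only slightly higher.

10. Compare expression at several equal genome doses, since support for the potency difference is marginal and limited to one cell line. Assuming additive activity, the improvement is 1/[1 − f(1 − r)], where f is the late share of genomes and r is its relative potency. Do not promise users more than about 1.2-fold.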